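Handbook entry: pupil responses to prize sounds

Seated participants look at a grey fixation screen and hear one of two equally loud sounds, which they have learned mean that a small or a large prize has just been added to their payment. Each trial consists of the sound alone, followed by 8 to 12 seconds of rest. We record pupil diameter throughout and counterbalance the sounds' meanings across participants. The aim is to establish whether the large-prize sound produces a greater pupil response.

These recordings arise because a meaningful sound prompts a dilation that builds, usually peaks after a second or two, and subsides. An average captures it well if the window covers the developed response.

Averaging runs into trouble when a cue announces a target due shortly afterwards. Effort then seems to build just before the target, leaving too little time for sizes to separate, and a slope fitted from about −700 to +300 ms around target onset is preferable. In this procedure the sound is the whole trial. There is no target to prepare for, so use baseline-corrected mean size.

1. Interpolate brief blinks and reject trials with long gaps, using the same rules for both prizes. Eyelid closure distorts diameter estimates.
2. Align each trial to sound onset, since that is the event whose effect you want to measure.
3. Subtract the mean diameter over the preceding 500 ms. This baseline lies close to the response, leaving little time for drift.
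4. Fix an averaging window before comparing prizes, for example 0.5 to 3 seconds after onset. Check on the trace pooled over both sounds that it covers the main dilation, because timing varies between setups.
5. Average the corrected samples in that window, then average trials for each participant and prize. This gives everyone one pair of values.
6. Run a paired comparison and report the difference with its confidence interval. Pairing accounts for stable individual differences in responsiveness.
7. Inspect baselines and rejected-trial counts by condition, because an imbalance in either could bias the comparison.
8. Describe any difference as a response to reward value. Participants have no task to perform, so the design does not support a claim about preparatory effort.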